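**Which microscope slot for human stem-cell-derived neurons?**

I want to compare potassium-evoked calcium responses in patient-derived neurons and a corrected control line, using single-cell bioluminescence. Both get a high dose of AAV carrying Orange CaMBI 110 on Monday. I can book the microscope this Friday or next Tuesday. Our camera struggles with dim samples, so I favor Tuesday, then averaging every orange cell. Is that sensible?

**Best answer**

Tuesday's average could understate both responses, and even create a false difference if one line expresses more sensor. Overexpressed Orange CaMBI 110 collects into puncta. Those cells still fluoresce, but give little bioluminescence and do not respond to stimulation.

Take Friday, which is day 4. In heavily transduced neurons, aggregation can be extensive by day 5. For a backup, transduce another batch this Friday, so that Tuesday is its day 4.

The evidence for this timing is thin, and your neurons may differ. From Thursday, inspect fluorescence daily at high magnification and count punctate cells in each line. Record once the fluorescence is diffuse and a spare dish gives measurable luminescence that rises with about 30 mM potassium. Faint, evenly filled cells may need another day, whereas speckled ones call for a fresh culture imaged earlier or given less virus.

Exclude punctate cells before viewing any traces, and report the excluded fraction for each line. To help your camera, use a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures.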